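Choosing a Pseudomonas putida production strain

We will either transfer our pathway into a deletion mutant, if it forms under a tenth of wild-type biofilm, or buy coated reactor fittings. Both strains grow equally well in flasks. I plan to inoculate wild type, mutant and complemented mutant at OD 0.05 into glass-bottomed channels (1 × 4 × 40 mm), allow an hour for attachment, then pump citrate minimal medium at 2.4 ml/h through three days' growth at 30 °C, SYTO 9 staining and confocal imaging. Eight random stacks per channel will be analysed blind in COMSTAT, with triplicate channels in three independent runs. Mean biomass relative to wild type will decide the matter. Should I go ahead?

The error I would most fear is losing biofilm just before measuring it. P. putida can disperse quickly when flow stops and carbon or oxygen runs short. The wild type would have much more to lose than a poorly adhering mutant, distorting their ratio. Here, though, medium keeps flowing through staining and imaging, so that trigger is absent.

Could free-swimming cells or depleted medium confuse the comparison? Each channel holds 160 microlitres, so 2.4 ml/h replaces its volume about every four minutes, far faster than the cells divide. That disposes of depletion and of most cells in midstream, but I am imaging the glass, where flow falls towards zero. What force would move a clump that had simply settled there? Wall shear stress is six times viscosity times flow, divided by width times depth squared, which here comes to about one millipascal. I cannot count on so little to separate attached cells from resting ones, and SYTO 9 will not tell them apart either.

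If the mutant really adheres poorly, loose material could make up a large share of its sparse signal while barely affecting the wild type's. The ratio would be pushed upwards, possibly from below a tenth to above it. Complementation would still look convincing and the replicates could agree closely, yet the result would prompt an unnecessary purchase. I cannot predict how much loose material there will be, so I would remove it before measuring.

I would go ahead with an identical higher-flow flush of every channel, using complete medium at 30 °C before staining. I would calibrate it on spare wild-type channels, increasing the flow stepwise until nothing drifts and biomass levels off with the established structures intact. Only biomass that withstands this flush would count towards the cutoff.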